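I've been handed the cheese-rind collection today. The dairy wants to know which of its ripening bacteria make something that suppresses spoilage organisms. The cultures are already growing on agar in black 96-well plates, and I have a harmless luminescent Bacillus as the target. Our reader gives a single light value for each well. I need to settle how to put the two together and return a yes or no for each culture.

My instinct is an agar overlay, but a poorly diffusing antibiotic could leave survivors glowing around the wall, and their light would hide a real producer. I'll add the Bacillus in broth instead. Competition alone can dim it, so I'll read at 24 and 48 hours and accept only wells that reach background, meaning no higher than the reporter-free blank mean plus four standard deviations. I don't know how well this carries over to these organisms, so known producers and nonproducers must separate first.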